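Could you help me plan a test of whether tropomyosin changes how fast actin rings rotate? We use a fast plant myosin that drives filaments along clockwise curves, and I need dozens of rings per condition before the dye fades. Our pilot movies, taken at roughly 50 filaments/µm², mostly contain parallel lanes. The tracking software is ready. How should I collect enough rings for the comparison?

Imaging more fields or adding actin seems the easy route to a bigger sample, but your loading is probably what makes rings scarce. Packed filaments appear to stay trapped in flow-aligned lanes. First bring the control down to roughly 15 filaments/µm², calculated as labelled count divided by area and by labelled fraction. Measure rotation after ten minutes, once rings have matured. Then match the measured density across conditions, since tropomyosin could alter how much actin binds. Evidence for this target is narrow, so check neighbouring densities with tropomyosin before collecting replicate chambers.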